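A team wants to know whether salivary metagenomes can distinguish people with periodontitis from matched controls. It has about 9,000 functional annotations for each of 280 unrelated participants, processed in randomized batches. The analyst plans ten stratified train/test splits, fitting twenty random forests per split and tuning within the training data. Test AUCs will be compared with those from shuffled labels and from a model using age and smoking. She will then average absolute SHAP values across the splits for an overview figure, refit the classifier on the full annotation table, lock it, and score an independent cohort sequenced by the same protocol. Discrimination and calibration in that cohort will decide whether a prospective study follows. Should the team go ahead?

With 9,000 annotations and 280 people, the obvious risk is an optimistic AUC. Held-out testing is trustworthy when participants are independent and the test data play no part in model choice. Here they are unrelated and tuning stays within the training sets. Randomized batches make it unlikely that processing will masquerade as disease, and shuffled labels show what chance can achieve. The ten splits overlap, so their spread is no confidence interval, but the decision does not rest on it.

The SHAP figure has a real limitation. Attributions are easiest to read when features carry separate information, whereas microbial functions travel together in genomes. Credit may be spread across hundreds of correlated annotations, and a prominent function may merely mark an abundant organism. That would matter if the ranking selected features or supported a mechanism. However, the final classifier uses the full table, so an unstable ranking cannot affect its predictions.

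Matching also shapes the interpretation. If it included age and smoking, the comparison model will be weak by construction, though those factors would then be unlikely explanations for a microbial signal. Predicted probabilities will reflect the training case fraction, and forests often pull them toward the middle, so some external miscalibration is plausible even with good discrimination. The planned assessment will show both properties separately, and a shift explained by prevalence would not mean the signal had failed. Dependence on peculiarities of the original recruitment is also possible, and scoring a locked model in an independent cohort tests that directly.

The team should go ahead as planned. Whether saliva carries enough signal remains uncertain, but this design gives a sound basis for deciding on a prospective study.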